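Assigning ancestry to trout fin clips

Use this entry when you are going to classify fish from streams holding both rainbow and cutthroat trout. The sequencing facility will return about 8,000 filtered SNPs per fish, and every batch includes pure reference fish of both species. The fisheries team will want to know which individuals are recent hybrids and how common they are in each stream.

1. Use the standard analysis directly. Spurious hybrids are a concern with small microsatellite panels, whereas thousands of SNPs with both references distinguish pure fish from recent crosses.
2. Run stream and reference fish together in Structure with K = 2, so that the references identify each species' cluster.
3. Apply the lab's usual ancestry cutoff, because pure fish fall near 0 or 1 and recent hybrids fall well between.
4. Divide hybrids by fish typed in each stream to get their frequency, and send the team those figures and the individual calls as final.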